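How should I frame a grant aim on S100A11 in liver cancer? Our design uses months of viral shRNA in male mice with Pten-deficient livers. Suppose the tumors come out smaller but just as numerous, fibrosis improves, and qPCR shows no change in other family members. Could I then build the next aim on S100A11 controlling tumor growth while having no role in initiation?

That premise would go beyond your data. Sustained S100A11 shRNA in this model also lowers S100A10 protein, within the first month, without touching its transcript. Your qPCR would look reassuring, as would a few days of siRNA in cells.

Fatty livers develop more tumors when S100A10 is silenced. A flat count could mean that S100A11 has no bearing on tumor number, or that two opposing effects cancel. S100A10 silencing also lessens dietary fibrosis, so it may share the credit for that improvement.

Put western blots of both proteins first, using seven or eight livers per arm at one month and at sacrifice. For a fall in S100A10, propose a second shRNA of matching strength. For a fall that persists, propose S100A10 add-back and a separate S100A10 knockdown. Include liver fat in that work, since different groups find opposite effects and you will need your own answer.

Say that the treatment limits tumor volume, and write the aim as a test of whether S100A11 affects tumor number when S100A10 is maintained.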